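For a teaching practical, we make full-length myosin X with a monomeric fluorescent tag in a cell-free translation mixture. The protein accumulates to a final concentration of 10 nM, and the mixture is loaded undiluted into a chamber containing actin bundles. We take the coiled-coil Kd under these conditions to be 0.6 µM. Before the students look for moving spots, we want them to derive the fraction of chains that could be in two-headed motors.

The protein has never been more concentrated than 10 nM. An equilibrium estimate can undercount dimers when a stock held well above Kd is diluted just before imaging, because pairs formed in the stock may persist. Here there was no concentrated stock and no dilution, so the ordinary calculation is appropriate.

Monomers at concentration M collide to form dimers at concentration D, and dimers separate again. When these processes balance, Kd = M²/D. Counting all chains gives C = M + 2D, so C = M + 2M²/Kd. The positive root is:

M = (Kd/4)(√(1 + 8C/Kd) − 1).

With C = 10 nM and Kd = 600 nM, M is about 9.69 nM. The fraction of chains in dimers is 1 − M/C, or about 3%, corresponding to roughly 0.16 nM dimer.

Chains made as monomers approach this value from below, so hurrying the loading gains nothing. Autoinhibition may make the moving fraction smaller still. The students should report about 3% and expect most fluorescent molecules not to make processive runs.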